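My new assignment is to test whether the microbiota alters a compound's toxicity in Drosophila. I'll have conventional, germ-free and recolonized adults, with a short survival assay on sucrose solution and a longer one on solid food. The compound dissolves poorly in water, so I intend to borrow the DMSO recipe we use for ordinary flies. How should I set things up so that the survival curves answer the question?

Each curve will come from flies swallowing compound and solvent together, so it will record deaths from both. Our recipe only has a track record in conventional flies. Among young Oregon-R adults on sucrose, 2.5% DMSO alone causes significant mortality in germ-free flies while conventional ones tolerate it. Absent microbes could be why, though embryo treatment or rearing could too.

Those extra deaths would look like evidence that microbes detoxify my compound. Controls run alongside would expose the trouble, but only after every dose had been affected. I therefore need to settle the solvent first.

I'll start by designing around 0.25% DMSO, which means 250 µL of 400× stock per 100 mL of food. Conventional flies get the same level, to keep the groups comparable. I need to confirm that the compound dissolves at that stock strength. I can't simply halve 2.5% and call it safe, since intermediate levels are unproven, as is tolerance on solid food or in other strains.

Next comes a pilot without compound. Each microbial condition gets 0%, 0.25% and our usual level, in three vials each. That makes 27 vials per assay, run with my strain, on that assay's diet, for its full duration.

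The recolonized flies need their own vials. Over 30 days on solid food with 0.25% DMSO, flies given a heavy inoculum of Acetobacter tropicalis survive worse than those left germ-free. That could reflect an interaction with the solvent or just the inoculum, so I can't count on bacteria to restore tolerance.

Then I'll check that every group survives well without solvent, and choose one level that the most sensitive group tolerates, testing lower if 0.25% costs survival.

Finally, I'll run the doses at that level, keep vehicle and solvent-free vials in every condition, and measure each compound effect against its matching vehicle control.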